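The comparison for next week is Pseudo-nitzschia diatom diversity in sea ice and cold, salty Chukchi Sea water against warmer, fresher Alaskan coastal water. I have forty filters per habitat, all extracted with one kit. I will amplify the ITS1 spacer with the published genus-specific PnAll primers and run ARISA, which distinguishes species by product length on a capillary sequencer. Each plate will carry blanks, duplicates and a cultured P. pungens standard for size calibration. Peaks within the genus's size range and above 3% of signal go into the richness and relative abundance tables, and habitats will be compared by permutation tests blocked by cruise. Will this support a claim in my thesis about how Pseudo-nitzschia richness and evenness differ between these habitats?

Everything on your filters goes into the extraction, so the primers alone decide what counts as Pseudo-nitzschia. Their specificity is only as good as the range of organisms they were checked against. Sea ice and cold Arctic water are rich in related diatoms, especially Fragilariopsis, a very close relative, along with Nitzschia. Close relatives are the likeliest to share primer sites, and if their products fall within your size range, ARISA cannot tell them from your targets. Blanks, duplicates and the P. pungens standard would all still look perfect.

That matters because these relatives are probably much more abundant in your cold habitats than in coastal water. Their peaks would add false species on one side of the comparison. They would also swell the total signal, so a real species at 5% would drop to 2.5% and vanish under your cutoff if foreign products doubled that total. Richness could move either way, and evenness would shift too. Forty filters and blocking by cruise would only make such a bias look more convincing.

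Length also loses information within the genus, since two species can share a peak and one can give several, so peak identities need confirming in these waters. Differences in ribosomal copy number mean that signal is not a cell count, but that is acceptable if you describe evenness as that of ITS1 signal. Sizing drift and contamination are already covered by your standard and blanks, and using one kit avoids a methodological difference between habitats.

As it stands, the plan would support a claim about ITS1 fragment diversity, but not yet one about Pseudo-nitzschia. Run the ARISA, but sequence the PnAll products from several filters per habitat, chosen to cover every recurring peak. Then keep only peaks confirmed as Pseudo-nitzschia and recalculate the cutoff and proportions, using sequence counts instead if lengths prove to be shared. I cannot be sure the primers will pick up relatives, but the risk is too substantial to leave untested beneath a thesis claim.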